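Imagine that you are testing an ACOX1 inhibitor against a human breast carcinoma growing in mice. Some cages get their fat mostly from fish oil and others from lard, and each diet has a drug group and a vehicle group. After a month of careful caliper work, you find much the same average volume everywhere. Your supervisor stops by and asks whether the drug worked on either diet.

You cannot say yet. With fish oil, this treatment can clear cancer cells while the lump stays just as big. What fills it? Apparently fluid and dead tissue do, and perhaps stroma. That evidence is preliminary, so look inside your own tumors.

Drain them, weigh them and stain for pan-keratin. Scan whole sections, ugly parts included. Find what fraction of the tissue consists of stained cells with intact nuclei outside necrosis, and multiply by drained weight. Compare that number between drug and vehicle on each diet. Size and weight come second.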